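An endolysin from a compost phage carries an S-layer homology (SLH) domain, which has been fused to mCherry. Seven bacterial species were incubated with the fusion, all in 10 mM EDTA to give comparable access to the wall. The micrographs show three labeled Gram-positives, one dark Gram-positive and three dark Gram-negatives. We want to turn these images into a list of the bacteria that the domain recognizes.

A cell glows when a ligand is present, reachable and able to bind in the buffer. Let S be the signal from naturally exposed sites and D the potential signal from hidden ones. Schematically, after subtracting background, untreated cells give U = S.

EDTA releases lipopolysaccharide and disrupts S-layers. If it preserves a fraction f of surface binding and uncovers a fraction g of hidden sites, treated cells give T = fS + gD.

The binding range depends on S, but these images measure T. When f is near zero, a strong surface binder can be dark. All four dark species are therefore unresolved, even those lacking the usual peptidoglycan-anchored SLH ligand.

To obtain S, split all seven cultures, stain with and without EDTA, wash twice and score intact cells against mCherry alone. Any species labeled untreated belongs in the range. A brighter treated portion suggests hidden sites, and two dark portions support no detectable binding to that strain.

Evidence for such losses is qualitative and limited to one domain, so f cannot be assumed and each species needs its own pair.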